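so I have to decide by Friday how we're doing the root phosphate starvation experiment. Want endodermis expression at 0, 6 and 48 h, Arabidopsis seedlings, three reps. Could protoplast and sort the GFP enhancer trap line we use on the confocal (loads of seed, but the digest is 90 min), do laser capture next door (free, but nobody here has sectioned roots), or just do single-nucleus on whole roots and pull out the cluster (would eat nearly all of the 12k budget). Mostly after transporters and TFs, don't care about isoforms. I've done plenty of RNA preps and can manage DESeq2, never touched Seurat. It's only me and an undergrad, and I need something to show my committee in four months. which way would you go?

I'd protoplast, sort and do bulk RNA-seq. Nine samples should fit your budget and deadline, give good depth for TFs, and go straight into DESeq2. The digest induces stress genes, but you can largely control for that.

1. Before Friday, check that GFP stays endodermal after 48 h of starvation, and confirm sorter availability. Image whole roots at high gain, since the sorter will also collect any stray GFP cells you normally overlook.
2. Spend three weeks piloting. Start with a few thousand seedlings on mesh per sample, digest in about 1.5% cellulase and 0.1% pectolyase without phosphate, and sort 10,000 or more cells through a 100 µm nozzle into RLT. Check SCR and CASP1 enrichment by qPCR.
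3. Collect in weeks four to seven, staggering transfers so that each replicate's timepoints are harvested together. Add phosphate-replete transfers at 6 and 48 h if you can, making 15 samples.
4. Include digested and intact whole roots to flag digest-responsive genes, and confirm IPS1 and SPX1 induction before submitting by week eight. That leaves two months for sequencing and analysis.

If GFP shifts under starvation or the digest swamps the 6 h response, switch to single-nucleus with analysis help. It is also better if you want every cell type, but leaves no money for a repeat. I'd skip laser capture, since learning to section roots and isolate one cell layer could take all four months.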